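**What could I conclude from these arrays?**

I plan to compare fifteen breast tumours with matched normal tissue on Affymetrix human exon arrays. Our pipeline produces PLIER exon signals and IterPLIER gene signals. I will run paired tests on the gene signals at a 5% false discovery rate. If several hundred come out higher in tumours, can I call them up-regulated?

**Best answer**

Two estimators in one pipeline catch my eye, because correcting one measurement with another fails if they respond unequally. Chlorine gets overestimated in mass spectrometry, for instance, when phosphorus suppresses the reference ions more than the analyte. On these arrays, IterPLIER gene changes tend to exceed PLIER exon changes, so subtracting them invents skipping in up-regulated genes and inclusion in down-regulated ones.

That requires the subtraction, though, and your test never uses the exon values. For detecting differential gene expression alone, IterPLIER performs much like RMA. So yes, keep your pipeline, run the paired tests, and report those genes as up-regulated at your stated false discovery rate.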